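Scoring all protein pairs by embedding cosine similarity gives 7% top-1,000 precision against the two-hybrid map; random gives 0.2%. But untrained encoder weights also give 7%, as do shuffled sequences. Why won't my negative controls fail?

My best bet is that your top 1,000 are self-pairs. A protein has a cosine similarity of 1 with itself whether the encoder is trained or random, and whether or not its sequence was shuffled. With at least 1,000 proteins, the diagonal fills the list, and 7% would simply be the fraction that self-interact in the two-hybrid map. Print the top pairs and their scores. If that's what you see, keep only pairs with i < j, merge duplicate sequences and isoforms by gene, and recompute everything, including the random baseline. Note that NumPy's triu_indices needs k=1 to exclude the diagonal.

If self-pairs are already gone, the controls probably preserve the signal you're using. Shuffling keeps length and amino acid composition, and a mean-pooled untrained encoder largely reflects those same properties. That can be enough to match paralogues, which often interact, and compositionally biased families such as keratin-associated proteins, which are prolific in two-hybrid screens. Score pairs using just the 20 amino acid frequencies, and separately by length. If either approaches 7%, the trained encoder is adding little at this cutoff. Evaluate homologous pairs separately, starting with a threshold of about 30% identity over most of the sequence, and see whether a few hubs supply most of the hits.

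The other possibility is that the controls never ran as intended. A cache keyed by protein ID will return the original embeddings, for example. Compare the actual vectors across the three runs, and if they match, clear the cache and check the weight loading.

For a control that should fail, randomly reassign embeddings among protein IDs after removing self-pairs. Precision should fall to about the background rate, and if it doesn't, inspect the evaluation code, especially ties in a list sorted by label. Then compare against about 100 degree-preserving rewirings of the map to measure what hubs alone explain. If the cleaned cosine score beats neither that nor composition, try a supervised pair classifier on the embeddings, holding out whole sequence clusters.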